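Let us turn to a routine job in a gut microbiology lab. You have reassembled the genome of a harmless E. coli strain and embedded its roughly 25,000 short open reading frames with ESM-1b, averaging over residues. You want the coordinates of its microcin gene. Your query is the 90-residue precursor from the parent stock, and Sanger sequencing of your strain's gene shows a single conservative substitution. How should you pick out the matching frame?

Ordinary cosine ranking will do. It becomes risky when you seek a distant relative, which unrelated frames across a genome can outrank for every query. That calls for Manhattan or Euclidean distance on unnormalized vectors, although labs disagree on how widely this holds, so you would test it on known family members. Here, however, 89 of 90 residues match. The two vectors should be almost identical, leaving competitors little room to intervene. Take the best cosine hit, confirm it by alignment to your Sanger read, and record its coordinates.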